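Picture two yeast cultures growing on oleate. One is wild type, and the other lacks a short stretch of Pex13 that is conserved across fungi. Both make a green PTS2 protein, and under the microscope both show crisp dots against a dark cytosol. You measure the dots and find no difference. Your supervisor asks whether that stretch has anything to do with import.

You cannot say yet. Pex7 carries this cargo, and a depot with spare vans keeps delivering even when some never come back. So take away the spares. Turn down Pex7 translation equally in both strains, roughly tenfold, making sure that wild type still imports. Now measure again. If only the mutant falters, and PTS1 cargo still arrives, the stretch is required when carrier is limiting. Then look for the missing vans. Pellet organelles from cells with native Pex7 levels. A greater share of Pex7 in the mutant's pellet suggests that it is stranded.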